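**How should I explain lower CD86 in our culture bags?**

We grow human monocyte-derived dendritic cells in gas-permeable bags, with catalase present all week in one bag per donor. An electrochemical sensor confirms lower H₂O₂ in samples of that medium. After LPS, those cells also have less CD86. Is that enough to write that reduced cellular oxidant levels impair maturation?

**Best answer:** No, because your sensor only sees the medium. After days with catalase, the intracellular oxidant signal can rise, apparently because cells boost their own production. Evidence is sparse, so check your bags. Pair each sensor reading with CellROX staining, subtract each arm's unstained background, and calculate treated/control median fluorescence per donor.

Then culture both arms with vehicle, MitoQ (around 20 nM) or DPI (around 10 µM), titrated to dim the signal without harming viability. If suppressing oxidants rescues CD86, increased intracellular oxidants are implicated. If it mimics or worsens catalase's effect, your explanation gains support.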